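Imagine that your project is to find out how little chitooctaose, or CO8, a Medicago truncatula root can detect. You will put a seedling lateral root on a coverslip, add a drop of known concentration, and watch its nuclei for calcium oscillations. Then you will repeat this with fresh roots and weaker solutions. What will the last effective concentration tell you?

It will tell you what was in the drop when you added it. Within ten minutes, about half of that CO8 has disappeared, probably cut up by the root's chitinases. Don't simply divide your answer by two, though. Fragments with four or more sugar units are active as well, so the stimulus need not fall in step with the CO8.

What you can do is slow the disappearance. Give the roots thirty minutes in 1 mM acetazolamide, which inhibits chitinases, and put the same concentration in your CO8 drops. Take a second group through identical steps with 0.1% DMSO, so that both see the same solvent. With the drug, oscillations arrive sooner and weaker doses become effective. The drug alone sets off none.

Have you now found the true detection limit? You can't claim that. Some CO8 still goes, and acetazolamide could be making the cells more responsive in general, perhaps by shifting their pH. So when you write up, put the treated result and the solvent result in the same figure, and label the axis "initial CO8".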